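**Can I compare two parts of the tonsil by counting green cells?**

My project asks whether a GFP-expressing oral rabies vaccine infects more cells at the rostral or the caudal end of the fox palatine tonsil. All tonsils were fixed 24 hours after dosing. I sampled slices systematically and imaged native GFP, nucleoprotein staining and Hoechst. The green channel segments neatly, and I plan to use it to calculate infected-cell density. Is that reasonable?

**Best answer:** GFP and nucleoprotein label the same cells in fox tonsils on day 1. They diverge from day 2, when some cells rich in nucleoprotein lack GFP and infection has to be scored by the antibody. Your tissue was all fixed at 24 hours, so that later undercount does not apply.

Go ahead with your green segmentation. Set the threshold on unvaccinated tissue, count nucleated positive cells, and divide by the total volume surveyed at each end. Compare the ends within each fox. Your antibody channel offers a quick confirmation of the overlap.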